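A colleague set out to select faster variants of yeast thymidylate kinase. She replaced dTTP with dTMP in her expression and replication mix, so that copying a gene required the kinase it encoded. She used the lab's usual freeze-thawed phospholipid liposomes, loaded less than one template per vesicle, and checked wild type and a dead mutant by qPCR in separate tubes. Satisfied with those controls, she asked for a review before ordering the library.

Separate tubes cannot reveal whether dead variants replicate on their neighbors' nucleotides. These products may escape despite their charge, and single-template loading does not stop them. Remake the membrane with about 30 mol% cholesterol to reduce permeability, scaling the phospholipids proportionally. Encapsulate wild type and mutant separately, then incubate them alone and mixed 1:1 after the last thaw, with DNase outside. If mutant-specific qPCR shows more amplification in the mixture, the liposomes are cross-feeding. Cholesterol's benefit is partial and supported by only one enzyme, so test the old membrane alongside.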